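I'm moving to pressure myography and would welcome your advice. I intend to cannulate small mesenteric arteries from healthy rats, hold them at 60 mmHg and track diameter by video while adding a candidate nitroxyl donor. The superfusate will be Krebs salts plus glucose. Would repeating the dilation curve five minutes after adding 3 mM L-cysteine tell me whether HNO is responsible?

First add EDTA to the reservoir, starting around 26 µM and adjusting. Without a chelator, that cysteine treatment fails against the known HNO donor Angeli's salt in healthy rat mesenteric arteries, despite working in diabetic ones. EDTA restores its effect.

On your pressure rig, record complete diameter curves for both Angeli's salt and your candidate, each with and without cysteine. Reduced potency or a smaller maximal dilation counts as inhibition, suggesting HNO without proving it. An unchanged candidate curve in chelator-free solution settles nothing alone, so accept a negative only when cysteine inhibits Angeli's salt alongside it.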